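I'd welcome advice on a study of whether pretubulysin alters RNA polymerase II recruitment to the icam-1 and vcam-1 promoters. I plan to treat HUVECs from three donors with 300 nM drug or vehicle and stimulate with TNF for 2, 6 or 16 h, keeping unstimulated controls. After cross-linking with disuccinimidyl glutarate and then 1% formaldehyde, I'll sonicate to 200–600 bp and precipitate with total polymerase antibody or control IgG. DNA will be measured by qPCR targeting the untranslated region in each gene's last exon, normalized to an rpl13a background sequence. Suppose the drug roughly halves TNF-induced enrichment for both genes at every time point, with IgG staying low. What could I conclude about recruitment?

Consider what a polymerase goes through before you count it. It binds the promoter, initiates, pauses within roughly 50 bases, awaits release, and then travels roughly 15–20 kb over five to ten minutes to reach your amplicon. With 200–600 bp fragments, polymerase at the promoter is invisible to last-exon primers. Halved recruitment would halve your signal, but so would normal recruitment followed by halved pause release or more premature termination. These genes can be regulated at elongation, so this ambiguity could account for the whole effect, at every time point. Low IgG does not resolve it.

Your reference also experiences the drug. Because rpl13a is transcribed, polymerase occupancy there could change, although it would have to double to create this result. That is unlikely, and percent-input values will show it.

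You could conclude that pretubulysin roughly halves TNF-induced polymerase occupancy at the 3′ ends of both genes, consistent with reduced transcription, but you could not assign that to recruitment. Test the same precipitated DNA with amplicons at the start site and in the gene body. Your fragments will not cleanly separate promoter-bound from paused polymerase, but a proportional fall at the start site would favour reduced recruitment or initiation, while a preserved or increased signal there would point to a later block.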